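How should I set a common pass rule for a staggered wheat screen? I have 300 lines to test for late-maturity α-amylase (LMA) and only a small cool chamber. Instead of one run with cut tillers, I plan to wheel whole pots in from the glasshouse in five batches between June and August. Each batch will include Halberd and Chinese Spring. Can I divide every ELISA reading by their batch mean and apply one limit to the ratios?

Dividing by resistant checks is the usual way to link batches, but it fails if the checks respond to the treatment. Halberd and Chinese Spring, along with Maringa, can express LMA after a summer cool shock despite their resistant 7B alleles. Your denominator would grow, every ratio in that batch would shrink, and susceptible lines could pass.

This is established for one site's glasshouse, with daily highs near 28°C before the shock. A larger temperature drop might be responsible, though that hasn't been tested. Results elsewhere are mixed, so build a check into every batch.

1. Grow about four pots each of your two standards, Hartog, Janz and a susceptible semi-dwarf.
2. Shock half of each control's tillers with the entries and leave half in the glasshouse. Since you move whole plants, that means splitting the pots between treatments.
3. Assay the ripe grain and compare shocked with unshocked readings before taking any ratios. This reveals whether the standards respond, but it won't tell you why.
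4. If the unshocked standards are already high, investigate sprouting, other stress and assay background first.
5. If the shocked standards are low and the shocked susceptible is high, use the standards for that batch. If the susceptible is low as well, rerun the batch.
6. If the standards clearly rise, take them out of the calculation. My first fallback to try would be shocked Hartog and Janz, resistant semi-dwarfs that in practice normally stay low. They qualify only if they sit near their unshocked values and the shocked susceptible is high.

The fallback could fail lines that are every bit as resistant as Halberd, and screeners find summer runs a poor guide to field behavior. Susceptible tall wheats express LMA without help, so save seed of any tall failures and retest them unshocked before you throw them out.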